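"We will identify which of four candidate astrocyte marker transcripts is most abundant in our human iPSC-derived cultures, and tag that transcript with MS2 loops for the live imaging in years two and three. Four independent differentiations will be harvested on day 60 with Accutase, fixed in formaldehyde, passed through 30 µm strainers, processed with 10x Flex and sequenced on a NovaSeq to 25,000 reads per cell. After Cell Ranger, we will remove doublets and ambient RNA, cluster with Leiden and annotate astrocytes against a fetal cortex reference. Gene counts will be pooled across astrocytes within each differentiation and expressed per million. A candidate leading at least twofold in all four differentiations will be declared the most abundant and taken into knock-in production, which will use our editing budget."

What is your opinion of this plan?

The decision rests on comparing different transcripts with one another, so each must be counted with similar efficiency. Several possible problems can be set aside first. A depth of 25,000 reads per cell should be ample for abundant markers once counts are pooled. Doublets and ambient RNA are addressed, and an imperfect match to fetal cortex is unlikely to reorder the candidates greatly if the astrocyte cluster is distinct.

The detection chemistry is more troubling. Flex counts ligated probe pairs that have hybridised to fixed RNA. The yield per transcript depends on how many pairs target that gene, how well they hybridise and ligate, which isoforms they cover, and how accessible their sites remain after crosslinking. These factors largely cancel when one gene is compared across samples, but they do not cancel between genes. Expressing counts per million divides all four candidates by the same number, and correcting for probe number would leave the other differences untouched.

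The twofold rule offers little protection, because efficiency differences could plausibly exceed that margin and would recur in every differentiation. A less abundant transcript with better probes could therefore win four times out of four. Harvesting may add a second consistent bias, since dissociation can shear off astrocyte processes and the RNA localised within them, whereas live imaging will examine intact cells.

There is thus a substantial risk of spending the editing budget on the wrong transcript. It is nearly certain that Flex counts alone cannot establish the ranking, although their leader may prove correct. One change is warranted: before knock-in production, rank the four candidates by single-molecule FISH in intact day 60 cultures with an astrocyte counterstain, and apply the twofold rule to those counts. Counting resolved spots depends much less on probe efficiency, provided that two-colour probe sets against each transcript confirm that most molecules are detected. Flex can still establish cell identity and show how widely each candidate is expressed.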